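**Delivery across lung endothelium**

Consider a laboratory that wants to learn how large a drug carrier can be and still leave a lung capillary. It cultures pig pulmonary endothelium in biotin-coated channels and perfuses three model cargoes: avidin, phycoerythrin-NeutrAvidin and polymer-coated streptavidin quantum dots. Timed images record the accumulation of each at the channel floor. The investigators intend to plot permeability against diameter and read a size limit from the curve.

Establish each cargo's route before drawing any curve. Superimpose its deposits on images of cell borders and nuclei, adding 10 nM platelet-activating factor after the baseline recording to bring out faint protein deposits. Border lines and corner spots mark junctional passage. A haze across cell bodies suggests a transcellular path.

Next, obtain each permeability by multiplying the slope of captured intensity by the channel's volume-to-area ratio and dividing by the luminal intensity of the same segment. Compare sizes only among cargoes that travel together.

Proteins use junctions, so the larger protein should be slower. The dots appear to go through cells and may register roughly fourfold above albumin-sized avidin and more than tenfold above the large protein. A single curve would therefore exaggerate what junctions admit.

Report the dot value as apparent until cell removal or a biotin-free control confirms capture, because dots lodged in cytoplasm look similar. Support for this behavior is narrow, and it cannot be assumed for pig cells, other carrier coatings or intact capillaries.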